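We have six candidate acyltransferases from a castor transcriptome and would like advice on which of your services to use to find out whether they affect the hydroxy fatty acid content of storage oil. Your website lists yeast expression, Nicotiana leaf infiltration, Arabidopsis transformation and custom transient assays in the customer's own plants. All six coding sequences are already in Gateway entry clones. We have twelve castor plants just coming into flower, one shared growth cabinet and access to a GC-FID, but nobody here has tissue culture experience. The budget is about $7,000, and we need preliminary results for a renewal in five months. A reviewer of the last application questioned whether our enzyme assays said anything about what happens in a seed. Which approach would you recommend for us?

I'd choose Arabidopsis transformation in a line expressing castor FAH12, such as CL37. It answers the reviewer with real seeds and needs no tissue culture. Wild type lacks the hydroxy substrate, so confirm line availability and price first.

1. Move all six into a seed-specific Gateway vector with DsRed selection, and have them dipped alongside an empty vector and castor DGAT2 as a positive control.
2. At roughly three to four months, compare fluorescent and nonfluorescent T1 seeds on your GC-FID, silylating the hydroxy esters.
3. Grow ten or more lines per construct for T2 confirmation, which may miss your deadline.

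If the quote exceeds your budget, screen in Nicotiana with FAH12 and transform the best two. Use your plants to confirm endosperm expression, and tag flowers now if you can also afford castor transients. Inject at about 40 days after pollination, since much younger seeds usually abort, and harvest 20 days later. Expect to lose half or more, so allow at least 25 fruits per construct, including empty vector.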